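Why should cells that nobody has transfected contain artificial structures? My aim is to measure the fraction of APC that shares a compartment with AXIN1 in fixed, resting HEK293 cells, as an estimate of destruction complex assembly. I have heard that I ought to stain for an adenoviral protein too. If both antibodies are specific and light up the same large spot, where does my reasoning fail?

Start from the cells: HEK293 already makes adenoviral E1B-55k. That protein drives endogenous AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies. Specific antibodies therefore overlap there whether or not the assembly is native. Position cannot decide the matter, since E1B-55k may be enlarging a real centrosomal complex.

It follows that you must see the viral protein, then remove it. Labs' results differ, so co-stain E1B-55k in your stock, expecting overlap. Knock it down, expecting most bodies to disperse. Base your estimate on the overlap that survives and recurs in an E1B-55k-free line.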